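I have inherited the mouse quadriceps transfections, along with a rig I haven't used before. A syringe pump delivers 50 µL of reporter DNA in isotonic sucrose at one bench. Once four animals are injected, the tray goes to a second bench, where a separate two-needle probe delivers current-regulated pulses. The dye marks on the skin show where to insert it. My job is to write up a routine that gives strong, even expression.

The tray is what worries me. With current fixed, field varies inversely with conductance, and muscle erases the sucrose's conductance drop in roughly five minutes. Queued animals would lose much or all of the benefit and express less.

I'll bring the probe to the pump, take a baseline I/V, and arm it with twice the baseline voltage available. Each mouse gets pulsed within its bolus immediately after its own injection. I'll note the delay and confirm that I/V fell. Recovery is poorly characterized for this probe, so I'll also try zero, one and five minutes in different muscles.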